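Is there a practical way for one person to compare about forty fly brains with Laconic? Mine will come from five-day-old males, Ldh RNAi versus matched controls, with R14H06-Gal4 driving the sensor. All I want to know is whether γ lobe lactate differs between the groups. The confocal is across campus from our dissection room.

People usually image live, wrongly assuming that fixation erases the difference. In these mushroom bodies, Laconic still separates genotypes after brief cold fixation. Dissect in PBS, fix both groups identically in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mount. Excite at 458 nm, unmix background and autofluorescence, and average YFP/CFP per lobe. Ldh knockdown raises the γ lobe ratio, meaning less lactate. Resting-level claims need living flies, but for your question, carry freshly fixed slides across campus and report a relative difference in fixed tissue.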